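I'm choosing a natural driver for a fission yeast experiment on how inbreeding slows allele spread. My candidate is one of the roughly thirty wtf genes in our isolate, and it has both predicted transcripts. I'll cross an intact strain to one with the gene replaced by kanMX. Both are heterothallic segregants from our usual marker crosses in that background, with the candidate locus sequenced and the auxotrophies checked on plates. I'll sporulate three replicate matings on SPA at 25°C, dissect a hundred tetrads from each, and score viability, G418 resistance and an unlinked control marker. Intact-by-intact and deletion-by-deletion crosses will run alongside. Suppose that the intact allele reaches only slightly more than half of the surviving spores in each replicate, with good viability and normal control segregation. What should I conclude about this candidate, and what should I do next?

That result would show little drive in this background, but it would not establish that the gene is a poor driver. With up to 1,200 spores, the standard error on transmission is about 1.5 percentage points, so a slight excess could be chance or weak killing. Even 55% transmission would require the death of only about a fifth of the deletion spores.

A general meiotic defect is unlikely given good viability and normal control segregation, and your deletion-by-deletion cross should reveal any substantial cost of kanMX. Sequencing makes a wrong allele unlikely, while heterothallic parents rule out dilution by selfing. Picking only well-formed asci could hide some killing, although I doubt it would so consistently conceal a strong driver.

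The larger risk lies in the other wtf genes. Both parents come from the same background, so they probably share nearly the whole set. If one encodes an antidote that recognizes your candidate's poison, every spore inherits protection, including those carrying the deletion. You would then see nearly Mendelian transmission, healthy spores and normal controls in every replicate. With roughly thirty relatives present, I think this is quite plausible, but your crosses cannot distinguish it from a weak or inactive poison. Predicted transcripts do not settle the matter, and neither would more tetrads.

Before discarding the candidate, integrate it with its native regulatory sequences and a marker at a neutral site in a divergent isolate whose genome lacks closely matching wtf antidotes. Cross that strain to an otherwise isogenic partner without the insert, alongside a marker-only control cross. Strong transmission bias with death of noncarriers would point to suppression in your isolate, and you should then run the inbreeding experiment in the new background. If transmission stays near half, choose another driver.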